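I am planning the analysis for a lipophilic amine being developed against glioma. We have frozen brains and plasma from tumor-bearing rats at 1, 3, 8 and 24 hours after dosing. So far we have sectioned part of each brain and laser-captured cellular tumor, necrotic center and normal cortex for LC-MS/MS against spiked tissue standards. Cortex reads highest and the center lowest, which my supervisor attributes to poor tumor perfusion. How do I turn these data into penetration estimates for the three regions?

You first need to know how much drug microdissection recovers from each tissue. Recovery can differ severalfold, so tumor could read below cortex while containing more. Spiked standards bypass sectioning and time on the microscope, and they cannot show whether bound drug was fully extracted.

1. Prepare conventional homogenates from the remaining tissue of the same rats at all four times. Dissect cellular tumor and cortex separately, trimming brain off the tumor. Everything else depends on this reference.

2. Test stability in each matrix under your actual handling conditions, and keep room-temperature work short. Speed alone may not remove the bias.

3. Calculate laser-capture concentration / homogenate concentration for every rat and tissue. Each tissue's geometric mean, with a confidence interval, estimates its relative recovery, f. Evidence across compounds is scant, so use your own values.

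4. Refine f by fitting both sample types jointly to dC/dt = k × (R × Cplasma − C), where C is tissue concentration and k is the equilibration rate constant. Model homogenates as C and captured samples as f × C. The tissue-to-plasma coefficient R is your penetration estimate.

5. Divide captured values by their tissue's f. The tumor-to-cortex ratio becomes the raw ratio × f(cortex) / f(tumor), with uncertainty from both factors. Equal factors leave the ratio unchanged, and factors near one make scaling unnecessary.

6. If the necrotic center cannot be isolated by hand, assign it the cellular tumor factor. Flag this assumption and see whether other reasonable values alter your conclusion.

7. Graph both sample types by tissue and time, before and after adjustment. A persistent pattern of mismatch argues against a constant factor.

In the write-up, specify which numbers were scaled, and acknowledge that bulk tumor and captured regions are not anatomically identical. Return to the perfusion idea only if the deficit survives correction.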